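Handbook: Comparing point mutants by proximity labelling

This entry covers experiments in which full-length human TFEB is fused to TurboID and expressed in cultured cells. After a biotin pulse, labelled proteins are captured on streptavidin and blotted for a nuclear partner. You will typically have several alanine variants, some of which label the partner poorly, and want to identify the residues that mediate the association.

It is customary to score weak labelling as a damaged binding site. However, a substitution may instead increase phosphorylation at S211, which keeps TFEB in the cytoplasm and away from the partner.

1. Locate S211 in your construct, because isoform numbering varies.
2. Build each variant with and without S211A, plus wild type and S211A alone. These 2n + 2 constructs for n candidates matter most, since the pairing exposes defects that depend on inhibition.
3. Label them in one session and normalise captured partner to fusion abundance, so that expression differences do not mimic binding differences.
4. Measure phospho-S211 relative to total fusion to see whether inhibition has increased. S211A checks antibody specificity.
5. Score singles against wild type and doubles against S211A, because S211A itself increases nuclear access.
6. Treat elevated phosphorylation plus rescue as probable regulation. Partial rescue allows an additional contact role, and no rescue calls for a folding check before proposing a contact.
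7. Examine another partner to assess selectivity.

This effect has been little studied, so test for it without presuming it. Proximity alone never proves direct binding.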